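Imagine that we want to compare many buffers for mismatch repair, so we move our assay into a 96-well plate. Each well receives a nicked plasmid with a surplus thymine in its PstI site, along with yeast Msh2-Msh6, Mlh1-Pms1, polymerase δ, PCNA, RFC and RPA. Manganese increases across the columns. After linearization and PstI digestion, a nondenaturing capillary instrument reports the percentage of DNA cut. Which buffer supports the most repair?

Two closely opposed nicks break a duplex, whether or not it was repaired. Here, Mlh1-Pms1 can supply one near the surplus thymine, and PstI supplies the other on the insertion-free strand. Our apparent winner might simply favor nicking.

So give every buffer a partner well missing only polymerase, and rank buffers by complete minus partner percentage, remembering that this correction is approximate. Why not subtract a well missing Msh2-Msh6? That hides the nicking and can unleash strand displacement by polymerase δ, making us subtract too much. We check recognition separately, using the mispair-binding mutant Msh2-Msh6(F337A).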